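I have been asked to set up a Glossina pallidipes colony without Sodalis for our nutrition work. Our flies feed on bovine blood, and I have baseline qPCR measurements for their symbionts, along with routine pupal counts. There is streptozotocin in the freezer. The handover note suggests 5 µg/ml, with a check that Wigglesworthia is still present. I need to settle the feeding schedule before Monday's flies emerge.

A normal Wigglesworthia reading can come from a sterile female. In G. morsitans morsitans, 2.5–20 µg/ml spares that symbiont yet withers the ovaries, allowing one larva at most, so I cannot trust the suggested check. Feeding 0.5 µg/ml at every meal keeps that fly breeding and gives Sodalis-free young. That evidence is narrow, and my species and blood differ. I will pilot 0.25, 0.5 and 1 µg/ml from emergence, count larvae against untreated controls through at least two cycles, and take the lowest dose giving cleared offspring and sustained births.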